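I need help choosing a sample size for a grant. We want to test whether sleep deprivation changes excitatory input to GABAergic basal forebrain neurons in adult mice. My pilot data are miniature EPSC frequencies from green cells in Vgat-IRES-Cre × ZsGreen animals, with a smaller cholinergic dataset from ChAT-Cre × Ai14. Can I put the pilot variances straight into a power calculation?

First establish which cells produced those variances. Your Vgat cross retains label from Cre expression at any age and can mark most local cholinergic neurons. Its mean and variance may describe a mixture, and adding mice will not correct that.

Repeat that pilot in Vgat-IRES-Cre adults given about 30 nl of a DIO fluorophore AAV, recording four weeks afterward. Very few cholinergic cells should then be labeled. Verify this with ChAT staining, confirm Vgat transcripts by in situ hybridization, and make sure injected Cre-negative animals stay dark.

Your cholinergic pilot is probably usable, since ChAT crosses ordinarily rival virus here, with only a few percent of labeled cells misidentified at most. That has not held in every lab or mouse. Exclude visibly mislabeled animals and, with either approach, require ChAT immunoreactivity in 95% of fluorescent cells at your recording site.

Then average frequencies within each mouse and take the standard deviation, s, across mice. For 80% power at a two-sided 5% level, budget roughly 16s²/d² mice per group, where d is the smallest difference worth detecting.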